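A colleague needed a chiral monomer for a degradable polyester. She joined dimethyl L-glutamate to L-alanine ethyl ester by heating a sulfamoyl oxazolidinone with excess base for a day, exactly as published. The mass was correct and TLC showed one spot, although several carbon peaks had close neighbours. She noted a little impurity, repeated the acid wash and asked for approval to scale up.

Hold the scale-up, because those neighbours may be a diastereomer making up as much as half the monomer. Long heating with base can invert the α-carbons even under published conditions. Neither the mass nor one spot excludes this, and washing cannot fix it. The precedent is slim and the mechanism unproven, so she should integrate resolved NH signals and spike with the D-alanine analogue.

For the next batch, she should keep base out of the heated step. Heat the glutamate hydrochloride at 2 M in acetonitrile with sulfuryl chloride (3.3 equivalents, 60 °C to reflux, 24 hours, gas trap). Evaporate, triturate with ether for an hour, filter and concentrate. Mix the resulting sulfamoyl chloride, 0.14 M in dichloromethane, with the alanine salt (1.1 equivalents). Add triethylamine last, over ice (1.3 equivalents, or up to about 2.1 if it stalls). Allow 30 minutes at room temperature before washing with 1 M HCl and brine and running a column. Approval should depend on the crude and purified diastereomer ratios.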